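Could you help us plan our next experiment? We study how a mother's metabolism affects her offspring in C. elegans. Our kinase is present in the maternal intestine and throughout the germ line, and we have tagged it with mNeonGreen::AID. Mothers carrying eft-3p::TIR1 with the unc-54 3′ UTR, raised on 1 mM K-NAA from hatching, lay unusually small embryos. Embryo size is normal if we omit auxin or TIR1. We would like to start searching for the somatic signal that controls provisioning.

Before searching for a signal, find out whether these mothers still have kinase in their germ cells. Your driver can strongly deplete germline targets under this regimen, despite its somatic design. Small embryos could then result from kinase loss in the cells that make them. Omitting auxin or TIR1 prevents the induced loss in both places, so those controls cannot locate the effect.

1. Give priority to imaging. Cross in a separate germline marker in another color, and use the dose, exposure time and maternal age that produce small embryos. Use the marker to find the gonad's middle plane, then average kinase fluorescence across about three distal regions.

2. Obtain a background value, B, from animals with the driver and marker but no tagged kinase. Obtain a reference, R, from tagged animals without TIR1. For each test value T, the fraction left is (T − B)/(R − B).

3. Repeat this for every driver, on and off auxin. Both eft-3p::TIR1 and sun-1p::TIR1 can lower a target in untreated animals.

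4. Measure embryo size after germline depletion with sun-1p::TIR1. Small embryos would demonstrate a germline role. Normal embryos would show that germline loss is insufficient, provided depletion is at least as deep as with eft-3p.

5. Test ges-1p::TIR1 for the intestine and, if the kinase is present there, lim-7p::TIR1 for the sheath. Verify germline preservation with each, and remember that they may affect other somatic cells.

6. Seek independent support by comparing germline-restricted RNAi with whole-animal RNAi.

The signal search is justified if somatic depletion shrinks embryos while germline kinase remains intact. For now, report that depletion reduces embryo size at an unresolved site.

Germline loss with eft-3p is documented for one target under long treatment, and findings vary among labs. Your images will tell you whether it applies to this kinase.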